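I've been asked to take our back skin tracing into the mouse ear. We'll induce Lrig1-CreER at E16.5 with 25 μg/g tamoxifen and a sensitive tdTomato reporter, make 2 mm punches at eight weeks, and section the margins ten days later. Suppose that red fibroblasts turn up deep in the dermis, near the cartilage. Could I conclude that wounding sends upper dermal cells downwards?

That would mean reading a cell's history from one label, in a tissue where I haven't seen what it marks. Exclusivity doesn't necessarily travel with a marker. Other populations may carry it in the new setting, and their behaviour gets attributed to the expected one. In spinal cord, CC1 antibody normally identifies the cells that insulate nerve fibres, but shortly after injury it can label neurons as well. No one knows why, and it inflates the count.

My equivalent of those neurons would be deep fibroblasts that were red before the punch. I'd be reporting a migration by cells that had stayed put.

Back skin gives me grounds to suspect this. There, sparse E16.5 induction labels mostly arrector pili and dermal papilla, but efficient induction, which ours may well be, also labels plentiful sheath cells, reticular fibroblasts and the odd Sca1+ cell in the adipocyte layer. Weak expression or later mixing might be responsible. The ear could differ, so I have to look.

Deep red cells alone won't support the claim. I'll map a pilot litter's intact ears, then include identically induced, unwounded mice of the same age. In each animal, I'll count red PDGFRα+ cells as a fraction of all PDGFRα+ cells at matched depths, with sheath cells tallied separately. Only a rise above that baseline will count as a wound effect, and I'll test for local proliferation before calling it migration.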